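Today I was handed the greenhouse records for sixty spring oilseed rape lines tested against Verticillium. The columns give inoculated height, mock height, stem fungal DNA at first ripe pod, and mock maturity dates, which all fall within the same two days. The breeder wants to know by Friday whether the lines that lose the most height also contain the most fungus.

The first thing anyone would try is to divide inoculated by mock height and correlate that ratio with fungal DNA. Is there a reason to do more? There would be if the set mixed fast and slow developers, because timing can link stunting to colonisation indirectly. But these lines all ripen together, so timing cannot be contributing much.

I will use the plain correlation across line means, check the scatterplot for outliers, and attach a confidence interval. A clearly negative value will mean that the more stunted lines held more fungus in this greenhouse.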